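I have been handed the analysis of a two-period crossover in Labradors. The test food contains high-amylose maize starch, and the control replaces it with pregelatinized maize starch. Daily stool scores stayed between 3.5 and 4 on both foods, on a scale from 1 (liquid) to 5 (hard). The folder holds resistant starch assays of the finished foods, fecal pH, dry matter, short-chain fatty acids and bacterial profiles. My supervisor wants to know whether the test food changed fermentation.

What matters most is confirming that the dogs tolerated the control, and the stool scores show that they did. I can compare the two foods directly.

I would hesitate if the starch had been replaced with something like 45% dextrose. Such a load can cause diarrhea, probably by pulling water into the gut, and the resulting high pH, low fatty acids and disturbed bacteria can flatter the test food. Laboratories have had mixed results on that, so it is worth looking at one's own records. Mine show normal stools on digestible starch, and the concern does not apply.

I will divide each wet fatty acid concentration by its sample's dry matter fraction, then fit the usual model, with diet and period as fixed effects and dog as a random effect. The same model will serve for pH. For bacterial taxa, I will preserve the pairing and control the false discovery rate. I will report the differences as effects of the test food, with confidence intervals and the assayed resistant starch contents alongside.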